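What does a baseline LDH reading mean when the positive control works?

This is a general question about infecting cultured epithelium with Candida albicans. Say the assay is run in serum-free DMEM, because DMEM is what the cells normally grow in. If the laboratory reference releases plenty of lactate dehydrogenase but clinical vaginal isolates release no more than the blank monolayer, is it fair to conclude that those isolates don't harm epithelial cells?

No. You would have shown that the assay detects a very vigorous strain, which leaves open whether it can see weaker ones. For scale, most vaginal isolates on A431 cells in RPMI cause only around a tenth to a third as much damage as the reference. Other cell lines may differ.

These isolates can also remain yeasts, or make only stubby germ tubes, after a day of shaking in serum-free DMEM, conditions in which the reference produces hyphae. Buffered RPMI-1640 gets most of them to filament. It's plausible that the same difference hides damage on monolayers, but the support is anecdotal, and buffering, culture format or a low inoculum could matter instead.

If your cells tolerate RPMI, make it your starting medium and run DMEM beside it once:

1. Grow 96-well monolayers to confluence from 5 × 10⁴ cells per well, then serum-starve them overnight.
2. Prepare both media free of serum and phenol red. Resist adding serum to induce hyphae, because it carries LDH and can make them clump.
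3. In each medium, add the reference and four to six isolates to separate wells, at one yeast per 100 epithelial cells and at one larger inoculum.
4. Reserve uninfected and full-lysis wells in both media to mark the bottom and top of each scale.
5. Incubate under CO₂, checking morphology at 4 and 24 hours.
6. Read supernatant LDH at 24 hours and subtract the matching uninfected value.

Clear signals in a similar order in both media mean that DMEM is fine. If DMEM works only at the larger inoculum, you can use that dose as long as the reference isn't saturated. If the isolates stay silent everywhere, extend the infection or try another medium, remembering that a negative well doesn't establish harmlessness in a person. If their damage appears only in RPMI, do your experiments in RPMI.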